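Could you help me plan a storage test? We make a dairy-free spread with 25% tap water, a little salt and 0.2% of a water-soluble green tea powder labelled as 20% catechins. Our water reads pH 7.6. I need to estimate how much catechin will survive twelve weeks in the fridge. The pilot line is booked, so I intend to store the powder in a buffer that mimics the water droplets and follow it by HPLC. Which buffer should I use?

Plan provisionally on a buffer a little above pH 4, such as dilute acetate. Catechin pKa values near 8 would point you to pH 6 or 7, but four fifths of your powder is something else, possibly including acid added for stability. Catechins keep much better near pH 4, so a neutral buffer could badly overstate your losses.

1. Look for acidulants, carriers and solution pH on the specification.
2. Divide the dose by the water fraction: 2 g/kg divided by 0.25 gives about 8 g/L.
3. Dissolve your lot at that strength in your salted process water and measure the pH. My estimate rests on one commercial product, and another brand or very alkaline water could read much higher.
4. Match the buffer to your reading, then start the refrigerated HPLC series.
5. When the line is free, melt some finished spread at 80 °C, draw off the water and read it at room temperature beside an extract-free control. Store some spread as well, since a buffer only approximates the droplets.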